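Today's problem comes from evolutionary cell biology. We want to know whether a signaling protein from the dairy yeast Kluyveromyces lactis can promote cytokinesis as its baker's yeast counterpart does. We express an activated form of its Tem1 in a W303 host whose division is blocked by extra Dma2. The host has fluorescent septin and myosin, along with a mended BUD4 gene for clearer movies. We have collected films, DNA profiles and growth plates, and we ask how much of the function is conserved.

These data come from successive events. Septins leave the collar, myosin constricts, cells separate to give 1C DNA, and days later we see colonies. The host influences how far rescue gets. Even baker's yeast's own hyperactive Tem1 restores the 1C peak only with W303's truncated Bud4, although clearance and growth return with either version. Using the mended host alone, we might blame evolution for something we did ourselves.

So we build control, block, foreign gene, and block plus foreign gene in both hosts. We keep the natural truncation, since a deletion frees septins on its own. We spot all eight and follow DNA into the second cycle, inducing 30 minutes before G1 release. We film the mended four and both blocked strains with the truncation.

Once we have confirmed the block in each host, we ask four separate questions there. Did septins clear? Did myosin constrict? Did 1C return? Did colonies grow? We never borrow an answer from the other host. The foreign protein may not share this unexplained dependence, and comparing hosts is how we find out.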